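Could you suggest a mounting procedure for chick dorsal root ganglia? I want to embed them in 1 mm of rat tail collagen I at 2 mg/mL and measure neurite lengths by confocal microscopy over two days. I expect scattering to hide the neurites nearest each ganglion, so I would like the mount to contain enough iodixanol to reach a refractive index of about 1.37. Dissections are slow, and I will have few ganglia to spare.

Most people would stir iodixanol into the collagen before warming it, but expect that to leave your ganglia in liquid. You need about 22% w/v, and just 3% prevents setting in the normal half hour at 37°C. That is known for cell-free bovine collagen I at 4 mg/mL in neutral PBS. Assume your rat tail preparation is vulnerable too, and do not rely on extra incubation.

Begin with spare gels. Neutralize the collagen on ice at 1x salt, cast it without iodixanol and warm it for 30–60 minutes, until set. Cover it with isotonic medium containing 22% iodixanol. Replace that medium two or three times, allowing roughly an hour for equilibration at your thickness, and adjust it to 1.37–1.375 by refractometry.

Because soaking might affect the fibrils, tilt a soaked gel beside an untreated one at intervals over two days. If it holds equally well, check survival and outgrowth with a practice ganglion.

Once those checks pass, embed the remaining ganglia in plain collagen, soak them after setting and image them in the iodixanol bath.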